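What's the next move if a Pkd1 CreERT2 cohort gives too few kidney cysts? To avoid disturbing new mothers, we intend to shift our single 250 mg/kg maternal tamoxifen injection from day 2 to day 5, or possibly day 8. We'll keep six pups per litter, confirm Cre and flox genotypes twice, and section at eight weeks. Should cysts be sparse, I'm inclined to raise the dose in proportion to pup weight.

Wrong genotypes would be most people's first guess, but your double check covers that.

Scaling by weight treats an older animal as a larger newborn. Where development also changes delivery or responsiveness, that correction can fall well short. Here, measured deletion tends to drop from about three alleles in ten at day 2 to fewer than one in ten at day 5, and one or two per hundred at day 8. No cause is established. More drug may simply waste litters: even on day 1, going from 100 to 250 mg/kg adds little.

For plentiful deletion, return to day 1 or 2. If you need a later day, pilot each candidate by measuring Pkd1 itself in flox/+ pups, beside day 2 and uninduced samples. The figures above come from inside/outside copy ratios, which persistent excised circles can bias towards too little deletion, so check every age with a calibrated junction assay. For day 8, prepare for 1% or less, using 100 ng per droplet PCR well and enough wells to count 100 positives.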